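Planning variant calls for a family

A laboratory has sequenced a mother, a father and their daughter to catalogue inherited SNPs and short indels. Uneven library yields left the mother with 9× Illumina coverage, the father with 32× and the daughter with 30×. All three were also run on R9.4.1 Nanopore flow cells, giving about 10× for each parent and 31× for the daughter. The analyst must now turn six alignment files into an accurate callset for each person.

Each person's depths should decide which files are used. Running everyone through a joint caller seems consistent, but sparse Nanopore reads disagree about indels in homopolymers and short tandem repeats. They can degrade sound Illumina evidence even if the model learned from that coverage combination.

The father should therefore be called from Illumina alone, since including his long reads could roughly triple his error. The mother should be called jointly, because below about 15× Illumina leaves gaps that even noisy reads help to fill. The daughter has enough Nanopore coverage for joint calling to improve SNPs and duplicated regions, although Illumina alone remains preferable for her genome-wide indels. Any callset spliced together by region or variant type needs its own validation.

These boundaries rest on limited evidence, and laboratories do not all agree. To check them, thin a truth sample withheld from training to each person's depths and produce Illumina, Nanopore and joint calls. Score SNPs and indels separately, overall and within repeats and duplications. Taking error as 1 − F1, accept joint calls where their error is smaller than that of the better single platform.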